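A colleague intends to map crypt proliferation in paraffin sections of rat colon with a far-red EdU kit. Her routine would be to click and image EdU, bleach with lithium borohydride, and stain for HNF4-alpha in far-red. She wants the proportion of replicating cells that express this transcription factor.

Her nuclear marker inherits EdU's channel, where any residue could imitate co-expression. Clicked AZDye 488 resists two borohydride treatments in paraffin-embedded mouse intestine, but her dye and tissue remain an open question.

She should image one clicked section carrying a Cy3 antibody, bleach, and photograph the same field before restaining, using both rounds' settings. Surviving Cy3 calls for repeating with fresh borohydride.

If labeled nuclei reach background at the second round's settings, her plan can proceed. If they outshine unlabeled neighbors, she should move HNF4-alpha to Cy3.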